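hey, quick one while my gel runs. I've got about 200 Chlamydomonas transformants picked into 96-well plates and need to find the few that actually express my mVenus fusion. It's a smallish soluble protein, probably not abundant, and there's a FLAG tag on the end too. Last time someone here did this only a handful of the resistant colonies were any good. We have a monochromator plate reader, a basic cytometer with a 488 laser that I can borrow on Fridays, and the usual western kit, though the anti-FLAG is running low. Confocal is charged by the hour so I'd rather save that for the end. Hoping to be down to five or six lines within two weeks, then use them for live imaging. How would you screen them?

I'd screen everything on the plate reader, check the best 20 or so on the cytometer, and blot only the finalists. That saves your anti-FLAG for confirming that the fusion is full length.

Today, subculture into 200 µl of TAP per well, with several wells of the parent strain and medium blanks on each plate, plus a known mVenus line if anyone has one. Keep a backup on agar. After three or four days, while they're still growing, read in black plates at about 505 nm excitation and 540 nm emission, with bandwidths near 10 nm. Also read chlorophyll at 440/680 nm, subtract the blanks and rank by the mVenus to chlorophyll ratio. Ignore nearly empty wells, which give spuriously high ratios. Repeat on a second day and keep those consistently above the parent, ideally by three standard deviations.

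On the first Friday they're ready, run the top 20 to 24 on the cytometer. The 488 laser and standard 530/30 filter work fine for mVenus. Gate on scatter and chlorophyll, collect 10,000 cells, and look for the whole population shifting relative to the parent. Two peaks suggest a mixed colony or silencing, so restreak those. If the plate reader shows nothing, run all 200 here instead, as it may catch weak expressers.

In week two, blot the best eight to ten alongside the parent, loading about 20 to 30 µg of protein. Expect your protein's mass plus roughly 28 kDa, and don't just pick the brightest, which may be making free mVenus. A sealed bag needs only 1 to 2 ml of antibody solution, and most anti-GFP antibodies recognize mVenus too.

Take five or six to a single confocal session, using 514 nm if available, and recheck them before later experiments because expression can fade. If none pass, retransform into UVM4 or UVM11, or couple the fusion to ble through a 2A peptide so that zeocin selects for expression.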